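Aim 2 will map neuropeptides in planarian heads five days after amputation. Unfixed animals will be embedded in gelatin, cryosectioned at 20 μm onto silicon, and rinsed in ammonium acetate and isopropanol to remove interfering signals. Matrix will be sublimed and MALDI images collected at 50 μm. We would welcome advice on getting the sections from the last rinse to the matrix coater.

Reviewer's comment: The open step removes liquid from a weak, porous specimen that must keep its shape. When liquid evaporates from fine pores, its curved surface tugs on their walls. That tension depends on the liquid and the pore width, so slower evaporation does not relieve it.

Here the liquid is isopropanol and the walls are unfixed tissue, and this is probably why rinsed planarian sections crack both under nitrogen and in a desiccator. The damage matters even at 50 μm. You could lose the new tissue that this aim exists to examine.

Please specify supercritical CO₂ drying, which avoids a liquid surface. Rinse for 10 s in ice-cold 150 mM ammonium acetate and 30 s in isopropanol, then submerge the section, still wet, in isopropanol in a critical point dryer. Fill slowly with liquid CO₂, purge for 4 min, hold above 1200 psi and 31 °C for 4 min, and bleed slowly with the chamber warm. This minimizes cracking and leaves neuropeptides detectable in place. Some loss remains possible, so photograph each head before rinsing and after drying.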